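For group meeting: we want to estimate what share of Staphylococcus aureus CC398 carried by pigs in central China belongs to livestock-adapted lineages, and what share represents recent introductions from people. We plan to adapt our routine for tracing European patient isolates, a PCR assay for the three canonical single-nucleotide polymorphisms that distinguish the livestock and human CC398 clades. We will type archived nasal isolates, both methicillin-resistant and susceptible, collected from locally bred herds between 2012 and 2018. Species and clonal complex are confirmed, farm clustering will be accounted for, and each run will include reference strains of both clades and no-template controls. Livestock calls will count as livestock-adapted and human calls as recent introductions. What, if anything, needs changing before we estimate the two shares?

Your estimate needs the isolates to be correctly identified, the alleles to be correctly read, and each call to mean the history you assign to it. Species and complex confirmation, reference strains and blanks cover the first two. Including susceptible isolates and allowing for farm clustering deal with the obvious sampling problems. That leaves the meaning of the calls.

The SNPs mark a branch of the CC398 tree. A livestock call places an isolate in the familiar livestock clade, which is reasonable evidence of livestock-adapted ancestry wherever it was sampled. A human call says less. That livestock clade arose from within a human-associated population, so the human category is essentially the rest of CC398. It carries no information about when an isolate's ancestors entered pigs.

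For European patients, that distinction usually does little harm, because the main livestock reservoir is the clade the assay was designed to detect. Locally bred Chinese herds need not share that history. If CC398 entered pigs there independently and has circulated for decades, it would lack the livestock-clade alleles and be called human. You would count an established pig lineage as recent introductions, and every control would still pass. I can't say how common this is in your archive, but nothing you describe excludes it, and it could reverse the two shares.

More PCR typing would not resolve this, whereas genome relationships could. Repeated introductions should leave pig isolates scattered among close human relatives. Established lineages should form pig-dominated clusters spanning farms and years.

So keep the PCR as a first sort, but report its results only as inside or outside the known livestock clade. Before estimating the two shares, sequence a random sample stratified by call, farm and year, and analyse it alongside Chinese human and animal genomes. Base the shares on that phylogeny, weighted back to the archive, leaving ambiguous isolates unassigned.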